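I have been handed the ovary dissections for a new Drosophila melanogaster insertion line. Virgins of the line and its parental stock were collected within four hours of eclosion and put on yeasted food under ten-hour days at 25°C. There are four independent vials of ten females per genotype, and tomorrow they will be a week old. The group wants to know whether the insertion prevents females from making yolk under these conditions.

The obvious plan is to dissect everyone tomorrow and compare the fractions with yolk. Is one date enough?

It would be risky if these virgins had gone into short days at about 11°C. There, roughly half can show yolk in the first two weeks, few have it near week three, and about half have it again by weeks six to nine while still cold. I would then need to find each stock's low point before comparing them.

These flies, though, have been at 25°C throughout. Short days do not hold their ovaries in arrest at that temperature, and essentially every normal, fed female should have yolk by a week. There is no passing window of dormancy to find, so one dissection answers the question.

I will code the vials, call a female positive if any egg chamber is at stage 8 or later, and note her most advanced stage. Then I will compare genotypes with vials as the replicates. If the parental females have yolk and the insertion females lack it, I will report a defect in yolk formation at one week.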